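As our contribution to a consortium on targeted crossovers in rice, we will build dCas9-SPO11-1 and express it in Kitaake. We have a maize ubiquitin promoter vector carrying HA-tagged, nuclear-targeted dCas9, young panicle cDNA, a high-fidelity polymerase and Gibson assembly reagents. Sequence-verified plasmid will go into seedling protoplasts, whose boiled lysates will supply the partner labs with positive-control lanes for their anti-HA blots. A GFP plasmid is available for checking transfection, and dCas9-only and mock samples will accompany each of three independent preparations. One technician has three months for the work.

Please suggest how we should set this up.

The deliverable here is a denatured, HA-tagged protein of the right size, which makes this a fairly forgiving project. Targeting crossovers would require SPO11-1's meiotic partners, guide RNAs and fertile plants, but a positive-control lane needs none of them. Transient expression asks only that seedling protoplasts take up the plasmid and make the protein, and the maize ubiquitin promoter is well suited to that.

Panicle cDNA may yield alternatively spliced SPO11-1 products, but the planned sequence verification will identify clones with the full reading frame. Toxicity seems unlikely during overnight expression, since SPO11-1 should cut poorly, if at all, alone. The more plausible risk is a modest signal, because the plasmid is large and the fusion will be a little over 200 kDa. The existing controls should locate any trouble. Poor GFP expression points to transfection, good GFP with two weak HA bands points to large-plasmid delivery or blotting, and strong dCas9 with weak fusion points to the fusion itself. The roughly 40 kDa shift from dCas9 should be easy to resolve, and mock lysate will expose background bands.

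I would go ahead as proposed. In the first month, amplify the SPO11-1 coding sequence, assemble it in frame after dCas9 with a flexible linker and no intervening stop, preserving the tag and localization signals, and prepare transfection-grade DNA from a verified clone. In the second, make three independent protoplast preparations from Kitaake seedlings about ten days old, and perform PEG transfections for the fusion, dCas9-only, GFP and mock samples. Harvest after about 16 hours, boil in SDS sample buffer, and run the anti-HA blot from a low-percentage gel with wet transfer. That leaves the third month for any repeats and for shipping frozen aliquots to the partners with the blot image and the volume loaded.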